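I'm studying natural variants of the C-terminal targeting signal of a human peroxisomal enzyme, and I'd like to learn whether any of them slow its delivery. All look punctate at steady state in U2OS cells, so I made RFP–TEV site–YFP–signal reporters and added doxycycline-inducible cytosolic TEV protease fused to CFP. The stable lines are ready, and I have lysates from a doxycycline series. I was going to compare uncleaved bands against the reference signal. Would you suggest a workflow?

Make microscopy your main measurement. The uncleaved band reports import only if cutting stops at the peroxisomal membrane. Since this organelle imports folded proteins with their partners, TEV can probably travel in on the reporter and cleave it there. Very different variants could then look alike, however well you quench the lysates. RFP released inside remains trapped, so its location tells you whether import came first.

1. Check the controls. RFP should be punctate without protease, since a diffuse pool suggests incomplete or saturated import. It should be diffuse without a signal or without PEX5.
2. Induce a range of protease levels, allowing time for reporter imported before induction to be diluted or turned over. Use CFP to match protease between lines.
3. Image live cells on a confocal microscope with a 100× objective. Keep the settings identical and avoid saturation.
4. Identify peroxisomes in the YFP channel, because YFP retains the signal whether or not it has been cut.
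5. Subtract background, then divide mean RFP in peroxisomes by mean RFP in cytosol. This ratio is B.
6. Estimate v as mean peroxisome volume times the number per unit cell volume. Measure it in your own lines, and check whether they share the same value.
7. Calculate f = Bv/(Bv + 1 − v), the fraction imported before cleavage. Peroxisomes occupy so little space that bright spots may contain a small minority of the RFP.
8. Compare variants at one protease level where both pools remain measurable. An f below the reference indicates slower import.

Treat the absolute values as approximate, because peroxisomes are near the resolution limit and the formula counts everything else as cytosol. A shared v will not affect the order.

Your lysates can confirm that TEV is active. Protease entry is an inference that needs checking in your cells, so look for lines with mostly cleaved reporter but mostly peroxisomal RFP.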